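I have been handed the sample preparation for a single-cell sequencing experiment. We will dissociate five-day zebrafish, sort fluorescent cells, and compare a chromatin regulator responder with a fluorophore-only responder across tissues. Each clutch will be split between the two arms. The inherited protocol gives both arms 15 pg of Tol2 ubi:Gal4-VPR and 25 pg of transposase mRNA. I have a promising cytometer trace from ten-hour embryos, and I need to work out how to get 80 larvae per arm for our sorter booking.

My trace shows that the driver switches on, but I need animals that can live with it for five days. With ubiquitous Gal4-VPR integrated at this dose, I should expect next to nothing to sort.

Could I recruit a second injector and pool whatever lives? That would probably collect the larvae that made the least driver. The sorter never sees dead embryos, so its plots would not reveal that selection. I need a different construct.

QF-VPR is my choice. It carries the same activation domain and works about as well early on, yet most embryos tolerate it. That implicates the DNA-binding part of Gal4, so I would not count on KalTA4's softer activation domain to rescue us. QF's old reputation mostly concerns a middle domain that is absent here.

First, I will move both responders to QUAS and give both arms the same driver and dose. Changing only one would confound the expression comparison.

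Second, I will try 1, 3, 7.5 and 15 pg, with around 100 embryos per condition from three clutches, logging normal, deformed and dead larvae until day five. Transposase stays in, since leaving it out could give false reassurance. QF-VPR also has an upper limit, and the ranking comes from only one lab, so I want my own counts.

Third, I will add a transposase-only dish and a dish given frameshifted driver plus transposase. If both do well, I can blame driver-related deaths on the protein.

Fourth, I will check that day-five cells are bright enough to gate and really overexpress the regulator.

Finally, I will divide 80 by the share of injected embryos that finish healthy and fluorescent. A share of one half would mean 160 per arm, which I would round up to 200. If the share is close to zero, I will move the booking and try heat-shock QF-VPR, starting with an hour at 37°C from day two.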